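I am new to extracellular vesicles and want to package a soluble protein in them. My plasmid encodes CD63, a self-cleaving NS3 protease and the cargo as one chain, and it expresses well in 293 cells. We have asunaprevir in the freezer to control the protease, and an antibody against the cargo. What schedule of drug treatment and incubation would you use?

Use no drug in production and no incubation afterwards. Uninhibited NS3 is apparently slow enough to permit both sorting and release. Protecting the fusion with asunaprevir leaves nearly all cargo anchored, and keeping purified vesicles warm for up to 72 hours does not free it. Harvest at 48 hours, isolate at 4°C, and treat the cleaved fraction as fixed. Support comes from only one cargo and cell line, so blot your vesicles beside a small control made with 3 µM asunaprevir, looking for a free band that the control nearly lacks.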